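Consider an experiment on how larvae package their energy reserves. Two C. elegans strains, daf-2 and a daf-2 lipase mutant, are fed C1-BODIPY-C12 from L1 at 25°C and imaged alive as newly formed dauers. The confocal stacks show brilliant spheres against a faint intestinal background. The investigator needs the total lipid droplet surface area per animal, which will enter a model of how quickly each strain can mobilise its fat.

The area calculation should include the brilliant spheres. Although this dye is brightest in gut granules in late non-dauer larvae, the bright structures of newly formed daf-2 dauers are predominantly lipid droplets. Masking them would remove the very surface being modelled.

First image each background carrying a glo-4 mutation, which eliminates gut granules, with stage, dye and settings matched. If the spheres persist, measure each diameter d and sum πd² per animal. If they vanish, they were probably granules, and the diameters should come from droplets stained after fixation.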